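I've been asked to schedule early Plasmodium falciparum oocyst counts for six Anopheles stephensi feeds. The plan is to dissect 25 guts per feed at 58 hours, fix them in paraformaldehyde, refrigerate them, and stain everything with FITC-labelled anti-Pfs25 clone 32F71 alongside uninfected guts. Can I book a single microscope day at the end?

Batching puts a chemical treatment between the target and my only probe. A probe reports the sites it can still recognise, so covering or changing them mimics absence. Some antibody fragments likewise fail to appear on closed HIV envelope assemblies, probably because neighbouring subunits cover their site.

My vulnerable site is on Pfs25. Clone 32F71 apparently fails on paraformaldehyde-fixed ookinetes, probably through a changed epitope, and I can't assume that oocysts escape. I could store six good infections and score them all as empty, with my uninfected controls looking exactly as they should.

So I need six sessions. At 56–62 hours after each feed, I'll stain intact, unfixed guts in PBS without detergent, titrating the antibody and starting with 30 minutes at room temperature. I'll wash and image promptly within containment. Some of each cohort will stay alive for day 10 counts, since plentiful oocysts then would expose a false blank.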